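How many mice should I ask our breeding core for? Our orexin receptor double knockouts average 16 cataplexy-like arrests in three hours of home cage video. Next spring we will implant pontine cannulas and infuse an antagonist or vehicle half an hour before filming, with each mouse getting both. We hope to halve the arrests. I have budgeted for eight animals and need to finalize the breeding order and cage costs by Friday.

Best answer: Hold the order. Pontine cannulation plus vehicle infusion shortly before recording can remove about 95% of arrests, although intraperitoneal saline leaves them near baseline. Budget for about 0.8 per vehicle session. Eight mice might reveal a large increase, but detecting a halving would take over 60 with one session per treatment. The evidence for this drop is thin, so first record a few mice before surgery, after recovery and after vehicle. If counts collapse, pilot ways to raise them, such as habituation (still untested), and base your order on the vehicle rate you achieve.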